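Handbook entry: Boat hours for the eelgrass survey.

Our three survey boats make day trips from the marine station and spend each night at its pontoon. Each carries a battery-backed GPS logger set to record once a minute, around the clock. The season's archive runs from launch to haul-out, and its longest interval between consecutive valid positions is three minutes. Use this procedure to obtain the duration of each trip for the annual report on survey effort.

1. Confirm that a polygon rule is suitable. It goes wrong when a unit is silent through an arrival, a departure or a whole stay, because trips are then mistimed or merged. Such tracks need calls inferred from distance, speed and gap length. Here no interval exceeds three minutes, so every stay is recorded and ordinary splitting is right.

2. Draw a tight polygon around the pontoon, just wide enough to contain the scatter of moored positions. Keeping it small makes travel between berth and boundary negligible.

3. Start each trip at the first position outside and end it at the first position back inside. With records this close together, each crossing is timed to within a few minutes.

4. Discard excursions of about four records or fewer, since these usually come from positions wandering across the boundary.

5. Subtract start from end and total the hours by boat. Compare a few trips with the skipper's log to catch a misplaced polygon or a time-zone error, and report the durations without further adjustment.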